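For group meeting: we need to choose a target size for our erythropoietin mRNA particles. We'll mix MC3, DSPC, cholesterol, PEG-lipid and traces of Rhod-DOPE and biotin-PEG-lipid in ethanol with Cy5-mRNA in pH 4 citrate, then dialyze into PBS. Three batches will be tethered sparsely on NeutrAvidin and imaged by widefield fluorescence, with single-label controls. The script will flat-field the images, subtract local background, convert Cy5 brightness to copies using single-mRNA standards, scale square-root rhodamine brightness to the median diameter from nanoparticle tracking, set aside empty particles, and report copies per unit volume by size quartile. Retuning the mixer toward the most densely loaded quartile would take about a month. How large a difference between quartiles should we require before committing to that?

Any threshold depends on what difference we would see if all particles were loaded equally densely. Uneven illumination, bleed-through and overlapping spots should contribute little, given flat-fielding, single-label controls and sparse tethering. Cy5 quenching could distort copy numbers, but the size axis is probably the larger risk.

Taking the square root of rhodamine brightness assumes that the dye scales with surface area, as it does in a hollow liposome. MC3 particles have lipid-filled interiors, and Rhod-DOPE mixed in through the ethanol may end up throughout them. We don't know how it partitions. If brightness follows volume, however, our calculated volume grows as true volume to the power 1.5, and uniformly loaded particles appear less densely loaded the larger they are. A true twofold diameter difference would give the small particles a spurious advantage of about 2.8-fold. Scaling to the tracking median fixes the center of the distribution while leaving that exponent wrong.

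Setting aside empties pushes the same way, since a small particle must hold at least one whole mRNA to count, and its empty neighbors vanish from the denominator. All three batches would share these biases, so we could get a large, reproducible result favoring the smallest quartile and spend a month chasing it.

We shouldn't commit on any quartile difference from this script alone. We'll first separate one batch by size on a large-pore gel filtration column, size the early and late fractions by nanoparticle tracking, and read their bulk Cy5-to-rhodamine ratios after dissolving them in detergent. That takes days, includes the empties and relieves quenching. Because rhodamine's distribution is the open question, we'll also measure cholesterol in those fractions as the proxy for particle material. If mRNA per cholesterol differs by roughly 1.5-fold, our judgment of what is worth a month, we'll retune. Otherwise we'll keep the current size.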